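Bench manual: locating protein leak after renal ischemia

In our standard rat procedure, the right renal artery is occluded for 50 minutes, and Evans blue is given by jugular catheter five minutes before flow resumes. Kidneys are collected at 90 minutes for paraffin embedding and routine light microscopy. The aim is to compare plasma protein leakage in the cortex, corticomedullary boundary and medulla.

1. Photograph the halved kidney, because blue parenchyma demonstrates gross leak.
2. Locate that leak with anti-albumin staining, since thin sections may show no escaped dye, even without counterstain. Quench peroxidase to keep blood from mimicking signal.
3. Record each zone's percentage of tubules with luminal or diffuse cytoplasmic albumin. Disregard vessel contents and fine droplets, which healthy kidneys also have.
4. Leave the next section unstained, because its blue red cells trace reperfusion. Inspect its tubules too, as the dye's disappearance is sparsely documented and deserves local confirmation.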